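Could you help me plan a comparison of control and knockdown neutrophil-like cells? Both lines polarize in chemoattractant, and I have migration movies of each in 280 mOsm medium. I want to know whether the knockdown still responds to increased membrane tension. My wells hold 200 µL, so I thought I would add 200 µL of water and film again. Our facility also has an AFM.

First find a dose that raises tension, or both lines may appear unresponsive. Your addition gives 140 mOsm, which stimulated HL-60 cells can withstand without detectably changing tether force or polarity. Expect both to change at 70 mOsm. This is lightly documented and experience elsewhere is mixed, so verify it in each line.

1. Add 200, 360 or 600 µL of water to reach 140, 100 or 70 mOsm, keeping chemoattractant level. Look for collapsing fronts.
2. Record tether forces before and about five minutes after treatment, paired by cell. Use a concanavalin A-coated cantilever, contact at 100 pN for 5–10 seconds, then retract 10 µm and hold.
3. Keep single-step ruptures occurring within 15 seconds. Convert each step F to apparent tension with F²/(8π²B), using B ≈ 2.7 × 10⁻¹⁹ J.
4. Film at the least dilution that dependably lifts force. Compare baselines too, because a strong shock can bring different lines to similar tensions.
5. Confirm any phenotype without dilution, using 40% radial stretch against cells plated on pre-stretched substrate.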